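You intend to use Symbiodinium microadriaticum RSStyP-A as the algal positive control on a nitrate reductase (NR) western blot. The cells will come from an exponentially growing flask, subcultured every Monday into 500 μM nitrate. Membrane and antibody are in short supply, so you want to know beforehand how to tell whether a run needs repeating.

**Expect a weak or empty lane from that flask.** Routinely grown RSStyP-A gives unreliable NR bands even when the blot is sound. An empty lane alone is no reason to repeat the run or to conclude that the cells are not assimilating nitrate.

**Read the technical controls first.** Load purified plant NR and probe the algal lanes for cytochrome f. If the purified enzyme is missing, check transfer, antibodies and detection. If cytochrome f is missing, check extraction and loading as well. Scarce cellular NR cannot account for either failure.

**Prepare cells that will give a band.** Move the culture into nitrogen-free f/2 for four days. Then supply 500 μM nitrate, without ammonium, under 150 μmol photons per square metre per second. Collect cells directly from that medium after three and six hours, load equal protein, and look near 110 kDa. This treatment works reproducibly in RSStyP-A, although the reason for the poor routine signal remains unsettled.

Start the starvation four days before harvest, and save your antibody for the induced samples.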